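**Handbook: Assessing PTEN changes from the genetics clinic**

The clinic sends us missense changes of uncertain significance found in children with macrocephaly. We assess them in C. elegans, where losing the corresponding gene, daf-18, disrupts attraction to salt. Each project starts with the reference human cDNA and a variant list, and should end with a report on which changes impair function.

1. Build the reference locus as daf-18 promoter, GFP::T2A, PTEN with stop codon, unc-54 3′ UTR, and loxP-flanked selection cassette. Although single-copy PTEN can function, placing it directly between the native promoter and 3′ UTR can give null behavior despite full-length mRNA.

2. Integrate with approximately 500 bp homology arms, cutting just past the start codon. Do not excise the cassette, since it belongs to the working design and the decisive feature is unknown.

3. Repeat without PTEN to obtain a matched null.

4. Let a 50 mM NaCl plug form a gradient overnight. Run 100–200 adults per plate for 40 minutes, testing reference, null and wild type together to avoid day effects.

5. Score each plate as (A−B)/(A+B), with A animals in the salt zone and B in the control zone. Rescue may be partial, so require a reference–null gap well beyond plate scatter.

6. Only then introduce variants into the identical construct and compare them with the reference. Include inactive G129E, which should resemble the null if rescue requires PTEN activity.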